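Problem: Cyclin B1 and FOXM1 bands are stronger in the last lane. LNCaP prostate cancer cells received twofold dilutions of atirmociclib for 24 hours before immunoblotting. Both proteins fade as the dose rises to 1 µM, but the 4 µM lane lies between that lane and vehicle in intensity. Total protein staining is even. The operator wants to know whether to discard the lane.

Keep the lane and replicate it. At a few micromolar, atirmociclib probably reaches CDK2 or CDK1, whose Ki values are a few hundred times that of CDK4. Cells can then collect in G2/M, which is rich in both proteins, so stronger bands need not mean renewed proliferation. The responsible kinase is unconfirmed. Measure DNA content and growth at each dose, and treat RB-deficient cells alongside. More G2/M cells, continued growth inhibition and activity without RB point to additional targets, so study CDK4 at lower doses. Recovering growth instead suggests escape or lost drug exposure.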